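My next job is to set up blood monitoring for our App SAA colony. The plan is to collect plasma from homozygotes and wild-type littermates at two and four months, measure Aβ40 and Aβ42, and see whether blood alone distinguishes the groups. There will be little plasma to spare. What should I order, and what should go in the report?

My instinct says 6E10, since Arctic changes the 4G8 epitope. Yet in four-month-old homozygous brain, MSD's V-PLEX 4G8 kit beats the 6E10 kit for sensitivity. I can't assume that ranking in plasma, but the 4G8 kit does detect both peptides there at both ages.

Before comparing concentrations across genotypes, I'll spike pooled plasma equally with Arctic or mouse Aβ40 and Aβ42 and compare recovery. I'm ordering 4G8, diluting plasma 1:4 in Diluent 35, and including Aβ42/Aβ40 in the report, because it cancels any shared detection factor.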